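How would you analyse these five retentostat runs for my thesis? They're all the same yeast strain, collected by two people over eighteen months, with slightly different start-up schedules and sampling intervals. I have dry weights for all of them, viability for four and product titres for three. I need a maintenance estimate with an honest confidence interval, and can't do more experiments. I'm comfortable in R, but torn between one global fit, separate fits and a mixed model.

I would fit each run separately with the same model, then pool comparable runs by random-effects meta-analysis. Runs are your true replicates. A global fit treating every sample as independent gives too narrow an interval, while a nonlinear mixed model is fragile with five runs.

- Fit the biomass accumulation curves directly with deSolve and minpack.lm, because differentiating dry weights amplifies noise. Use the Pirt relation with each run's actual feed, sampling withdrawals and starting biomass, which accommodates the different schedules arithmetically. Log residuals usually suit dry weights.
- Fix the maximum yield from chemostat or literature data, since it trades off against maintenance. Refit at its plausible limits, because this shared uncertainty won't appear in the scatter between runs.
- Charge maintenance to viable biomass only. For the run without viability, borrow the others' average death rate and try their extremes.
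- Use the three runs with titres to calculate the substrate spent on product. If it is only a percent or two, omit it and say so. Otherwise, apply their production rate to the other two and test its range.
- Check how long each run spent as a chemostat before retention. In Pichia, extra days in a slow chemostat can raise later maintenance and lower viability, even after steady state is reached. This may not hold for your strain, so plot the estimates against duration. If durations differ by several days, report those groups separately alongside any overall mean, and borrow death rates from runs of similar duration.
- Pool with metafor, using rma(yi, sei = se, method = "REML", test = "knha"). Autocorrelated residuals can make the individual standard errors too small, so compare this with the plain mean plus or minus 2.78 times its standard error (for five runs). If they disagree, I would report the wider interval.

Plot residuals against time before pooling. Consistent late drift may mean maintenance falls with growth rate, in which case estimate it over a common growth-rate window. If some runs are too sparse to fit alone, use a hierarchical model in Stan with weakly informative priors instead.

In the thesis, show a forest plot ordered by date and marked by operator and chemostat duration, though five runs cannot reliably test these effects. Report the pooled estimate and 95% interval, with the leave-one-run-out and sensitivity ranges alongside.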